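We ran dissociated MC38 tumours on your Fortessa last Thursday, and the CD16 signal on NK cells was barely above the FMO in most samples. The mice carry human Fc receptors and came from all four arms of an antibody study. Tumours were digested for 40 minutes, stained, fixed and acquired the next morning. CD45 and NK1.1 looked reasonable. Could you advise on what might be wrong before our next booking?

My best bet is that CD16 was lost during digestion. NK cells shed it rapidly through ADAM17 when stressed at 37°C, and some enzyme blends also cleave it, while CD45 and NK1.1 survive. A cytometer fault is less likely, although beads stained with your CD16 antibody will check that channel.

First, confirm that the antibody is anti-human CD16, such as 3G8, since 2.4G2 and 93 recognise the mouse receptors. Check too that your Fc block contains no competing anti-CD16.

Before the booking, split a spleen from an untreated mouse of the same strain. Dissociate half mechanically on ice and digest half as you did the tumours. Stain both, then run part fresh and part after overnight fixation, with human PBMCs as a positive control. We would only need a short slot for this.

If only the digested cells lose signal, cut digestion to 15 to 20 minutes with a purified collagenase and DNase I, avoiding dispase and trypsin. Add an ADAM17 inhibitor, such as 10 µM TAPI-1, from collection onwards and keep every other step cold. MC38 is soft enough that mechanical dissociation alone is a good fallback.

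If only the fixed cells lose signal, fix for 15 minutes in 1 to 2% formaldehyde, wash and store in buffer in the dark, or acquire the same day. If the spleen is dim throughout but PBMCs are bright, confirm the genotype and titrate the antibody on PE or APC, as expression in these strains can be modest.

If the spleen stains well throughout, the loss may be real, because tumour NK cells often downregulate CD16. Compare digested and mechanically dissociated halves of one tumour, and gate on CD3-negative, CD49b-positive, CD49a-negative cells to exclude other NK1.1 populations. Bound treatment antibody can also mask CD16, but would not explain dim untreated controls. If your study is testing whether a treatment prevents CD16 shedding, use blood NK cells as the main readout, since tumour levels can be low even when the treatment works.

Thursday's NK frequencies are probably usable, but I would not compare CD16 between arms yet.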